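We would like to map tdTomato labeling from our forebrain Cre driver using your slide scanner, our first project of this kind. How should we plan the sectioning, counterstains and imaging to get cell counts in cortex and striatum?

Pilot one brain all the way through to counting before cutting the rest. Perfuse with 4% PFA, postfix overnight, sink in 30% sucrose and cut 40 µm coronal sections into six series. Mount one series and keep the others in cryoprotectant at minus 20°C. Plan on four to six animals plus a Cre-negative reporter control.

Native tdTomato is usually bright enough without an antibody. Add DAPI for anatomy and NeuN in far red, so you can report the percentage of neurons labeled. If your driver is a Camk2a-Cre, stain a spare series for choline acetyltransferase, since at least the BAC iCre line also labels most striatal cholinergic interneurons, which are easily missed among labeled projection neurons. Use number 1.5 coverslips and mount sections flat, away from the slide edges, since folds upset autofocus.

Before booking, confirm that the scanner has a far red channel and can take z-stacks. Use 10x for mapping and 20x for counting, with fixed exposures that don't saturate the brightest cell bodies. Register sections to the Allen atlas with ABBA and count in QuPath, checking several fields per region by hand.

The main difficulty is that tdTomato fills processes, so cortex and especially striatum can become a sheet of red. Detect cells on NeuN, then score tdTomato within each. If the pilot is still too crowded, cut at 20 µm or count sampled confocal stacks. For future cohorts, a nuclear reporter such as Ai75 makes counting much easier.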